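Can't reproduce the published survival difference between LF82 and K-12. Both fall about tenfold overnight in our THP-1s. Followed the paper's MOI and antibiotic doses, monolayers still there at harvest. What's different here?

My first suspect is the state of the THP-1s, since differentiation strongly affects killing and varies between labs. A tenfold fall is unsurprising for K-12, so concentrate on why LF82 isn't persisting. In order, I'd check these:

1. The macrophages may be too activated. High PMA doses, no rest period or IFN-gamma priming can change the outcome. Match the paper's differentiation, or try 20 to 25 ng/mL PMA for 48 hours followed by 48 to 72 hours without it. Use low-passage, mycoplasma-negative cells.

2. Antibiotic may be reaching intracellular bacteria. The same dose can act differently in your cells, and prolonged gentamicin exposure can suppress both strains. Try 100 µg/mL for one hour, then 10 to 20 overnight. Remove pen/strep from differentiation onwards, as cells retain it after washing.

3. The bacteria may differ in growth state or identity. Restreak both from original stocks, confirm LF82 by strain-specific PCR, and match the paper's growth phase and aeration. Plate the inocula to check the real MOI. LF82 is ampicillin resistant, which gives you a quick check for a mix-up.

4. You may be losing the most heavily infected cells. An intact-looking monolayer can hide this, and gentamicin kills bacteria in leaky cells. Compare LDH release and cell counts between strains, and lower the MOI to 10 or below if LF82 causes more damage. Even with normal bulk viability, dying cells can eject live bacteria into the gentamicin, mimicking clearance, though this may explain little of your result. To check, wash twice, give two hours without antibiotic, then plate supernatant and lysate and compare the fraction released between strains. Shorten that window if timed colony counts of macrophage-free supernatant show growth, which OD can miss.

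The quickest test is one plate with both strains, comparing your current differentiation with the rested version, each at your current and a lower maintenance gentamicin dose. Harvest at 1, 6 and 24 hours after adding gentamicin, normalise to each strain's first count, and plate the final supernatant to exclude extracellular growth. Check how the paper normalised too, because percentage of inoculum includes differences in uptake.

If they still match, try J774A.1 cells, where LF82 replication is well established. Separation there points to your THP-1s, while none would justify getting a fresh LF82 stock.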